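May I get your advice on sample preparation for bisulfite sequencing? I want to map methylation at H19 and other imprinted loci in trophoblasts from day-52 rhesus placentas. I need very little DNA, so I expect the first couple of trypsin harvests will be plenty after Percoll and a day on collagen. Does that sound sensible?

Keep digesting, because your methylation values will average whichever cells attach. Harvests 1–3 give only around 40% cytokeratin 7-positive, vimentin-negative trophoblasts, while harvests 4–8 exceed 90%. Stroma is about 1% either way.

At 37 °C, use 0.1% trypsin for 10 minutes, then 0.2% for 10, neither agitated. Follow with six 30-minute harvests in 0.2%, agitating throughout. After Percoll and plating, stain for both proteins, since cytokeratin alone hides the early pool's many double-positive cells. Extract your DNA from the cultures made from harvests 4–8.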